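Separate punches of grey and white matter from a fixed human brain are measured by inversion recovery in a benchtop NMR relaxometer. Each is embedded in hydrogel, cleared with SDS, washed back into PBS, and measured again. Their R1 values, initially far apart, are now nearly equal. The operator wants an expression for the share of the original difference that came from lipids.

Suppose R1 = R(medium) + A/v, where A represents the relaxing material and v is volume relative to baseline. For equal swelling, subtraction gives contrast C = [A(white) − A(grey)]/v. Clearing can raise v to three, making a 30% residual resemble 10%. Vanishing contrast therefore cannot establish a lipid origin.

This model is unvalidated, so restore v experimentally. Equilibrate both punches in 47.5% 2,2′-thiodiethanol, verify near-original volumes, and remeasure alongside a solvent blank. Contrast may partly return. Report 1 − C(after)/C(baseline) for both media, noting that the solvent also changes relaxation.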